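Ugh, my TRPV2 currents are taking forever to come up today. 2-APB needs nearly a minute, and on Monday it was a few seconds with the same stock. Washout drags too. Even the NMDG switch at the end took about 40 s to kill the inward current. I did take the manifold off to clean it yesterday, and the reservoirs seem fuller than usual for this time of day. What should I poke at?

Your perfusion is almost certainly running slowly. NMDG replacement doesn't depend on channel gating, so 40 s points to solution exchange, and the full reservoirs agree.

Start with the manifold, where trapped air is likeliest after cleaning. Open each line and push solution through with a syringe, tapping the manifold until no more bubbles emerge. Next, look for tubing that is kinked, badly seated in a pinch valve or crushed by an overtightened fitting. Then check the outlet for dislodged debris, and backflush or replace the tip. Also confirm that the reservoirs are vented and at their usual height, with the stopcocks fully open.

To locate the restriction, collect from each line for a minute. One slow line implicates its own tubing or valve. If all are slow, disconnect one just above the manifold: brisk flow there puts the problem in the manifold or outlet.

If flow recovers but exchange still lags, reposition the outlet and check that reassembly hasn't added tubing after the manifold. Test with an open pipette at the cell's usual position, switching to diluted bath solution and timing the junction current, which should settle within a second or two with local perfusion.

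If it won't clear, swap the manifold or run separate lines to the chamber. Keep the 2-APB stock, and leave today's slow recordings out of any kinetic analysis.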